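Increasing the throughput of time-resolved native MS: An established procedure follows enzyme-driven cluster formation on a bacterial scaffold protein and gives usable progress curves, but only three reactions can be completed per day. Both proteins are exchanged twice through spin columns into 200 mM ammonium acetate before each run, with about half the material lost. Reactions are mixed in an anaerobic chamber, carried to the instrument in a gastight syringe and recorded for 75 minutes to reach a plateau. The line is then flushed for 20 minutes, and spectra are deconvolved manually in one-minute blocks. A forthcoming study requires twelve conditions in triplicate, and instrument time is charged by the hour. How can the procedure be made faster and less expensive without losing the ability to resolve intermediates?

If the proteins are IscS and IscU, first switch to deoxygenated 200 mM ammonium formate, pH 8.0. Acetate inhibits their cluster assembly, and formate may cut runs to about 30 minutes. Formate is still slower than Tris/NaCl, so check the gain by comparing all three anaerobically at 456 nm, and report rates as comparisons within formate. For other proteins, choose the volatile buffer by assaying activity.

Next, run reactions in parallel and sample each briefly. At 95 minutes each, 36 continuous runs would take 57 instrument hours. Start four reactions at staggered times in the chamber, at a controlled temperature, and record each for about one minute in rotation, using disposable nanospray tips to eliminate flushing. A three-minute turnaround samples each reaction every twelve minutes and cuts the total to roughly 15 hours, or less with faster reactions. Tips must be loaded anaerobically and transferred sealed. Validate this against a continuous curve in the same buffer, and spread replicates across days.

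That spacing can miss intermediates, especially in formate, so keep continuous acquisition for the first 15 to 20 minutes of one replicate per condition, adding about four hours. If sampling is too sparse or tip transfer admits oxygen, retain the syringe method, record only the informative early period and measure a late endpoint from the remaining mixture. Alternating two lines allows flushing offline. Keep IscS near one per fifty IscU, since extra enzyme builds up +32 Da sulfur adducts that obscure intermediates.

Exchange each protein in one large batch and freeze single-use anaerobic aliquots, after confirming that activity survives thawing in the chosen buffer. Test whether one desalting pass gives acceptable adduct levels, since that should raise recovery to about 70%.

Finally, batch the deconvolution in UniDec, which is free, using fixed settings checked against a manually processed run. Pilot all twelve conditions by UV-visible absorbance first to choose sampling times.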